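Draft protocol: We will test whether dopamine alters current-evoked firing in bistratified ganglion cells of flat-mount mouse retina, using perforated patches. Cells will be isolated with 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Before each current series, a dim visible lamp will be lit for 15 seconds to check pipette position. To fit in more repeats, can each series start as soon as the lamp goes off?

Comments: The familiar objection is washout of dopamine's intracellular messengers, but perforated patches address that. The timing, however, relies on a dampened input having no effect at all. Such inputs often persist, and their effects get attributed to whatever is being studied. People told to stop aiming in a reaching task probably still aim a little, and this is mistaken for unconscious learning.

Here the lamp could still drive synapses, adding spikes to your first pulses. Excitability would read high, and an action of dopamine on the circuit could pass for one on the cell.

These three drugs can leave enough OFF transmission to hyperpolarize cells during light and trigger bursts at offset, probably through GluK1 kainate receptors. The finding is inconsistent across labs and may be absent from population spike data, so check before fixing the schedule.

1. In the three drugs, record voltage through a lamp exposure without injecting current.
2. Compare the final five seconds with baseline, and inspect the period when your pulses would begin.
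3. Add the GluK1 antagonist ACET at 1 μM and repeat, with time-matched controls lacking it.
4. If ACET removes a response, include it throughout. Start series immediately only if the trace is nearly flat both during and after illumination.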